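One or two extra hydroxyl groups mark the forms of a stored kidney lipid that barely respond to enzyme treatment in Fabry mice. We don't know why they resist. But add them to the forms that do fall, and a strong, selective effect looks like a middling, general one. Totals do that whenever part of them stands still.

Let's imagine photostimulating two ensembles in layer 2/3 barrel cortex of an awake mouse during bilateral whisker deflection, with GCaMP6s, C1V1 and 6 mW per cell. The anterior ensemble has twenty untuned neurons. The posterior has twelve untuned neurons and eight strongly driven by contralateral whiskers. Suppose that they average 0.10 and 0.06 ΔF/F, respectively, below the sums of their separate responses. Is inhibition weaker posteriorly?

Ask what went into each figure. The posterior mean is a mixture, like our lipid total. If its eight driven cells are the unchanging pool, twelve cells losing 0.10 give exactly 0.06. You would announce a regional difference created by your choice of targets.

And that is what you should expect, from modest cortical evidence that has no established mechanism. Neurons well driven by contralateral whiskers deliver about their full linear sum, so don't discount them. It's the untuned and ipsilateral-preferring neurons that lose about 0.1. Classify cells on separate trials, calculate sum minus combined response within each class, and compare untuned with untuned before claiming anything about location.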